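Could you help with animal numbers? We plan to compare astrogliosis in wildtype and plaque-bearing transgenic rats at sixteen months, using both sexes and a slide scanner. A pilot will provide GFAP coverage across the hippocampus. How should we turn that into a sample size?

Your calculation would rest on a total whose components may behave differently, and unresponsive components shrink an effect. In Fabry mouse kidneys, enzyme treatment lowers one class of stored lipid while barely touching others, so summing them makes different treatments look alike.

Here, astrocytes near plaques gain GFAP, while distant ones may actually lose it. You could budget far too many rats, or conclude that there is nothing to detect.

In plaque-bearing mice, whole-hippocampus coverage can drop below wildtype despite focal astrogliosis. Mouse reports are mixed, and for your rats this is only a suspicion, so test it in the pilot. Measure total coverage, then size-filter the same thresholded mask for clustered coverage. Try a 1400 µm² minimum, adjusting it to exclude most single rat astrocytes before comparing genotypes. Report both by subregion, since their directions may differ, and estimate animal numbers for each separately.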